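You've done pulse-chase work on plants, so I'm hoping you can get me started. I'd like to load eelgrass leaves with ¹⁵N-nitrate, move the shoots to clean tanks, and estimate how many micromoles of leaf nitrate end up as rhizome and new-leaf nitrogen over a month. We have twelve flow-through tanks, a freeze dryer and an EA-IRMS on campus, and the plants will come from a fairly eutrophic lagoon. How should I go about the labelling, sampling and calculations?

I'd label intact plants for 24 to 48 hours in lit, stirred seawater with about 50 µM of 98% ¹⁵N-nitrate, bagging the leaves and sealing at the sheath so the roots get none. Rinse well, punch the sheaths with a needle to identify new growth, and plant about ten separate shoots per tank. Harvest from each tank on days 0, 2, 7, 14 and 28, keeping unlabelled shoots alongside to detect recycled tracer.

The crucial measurement is the amount and enrichment of leaf nitrate at day 0, since plants from a eutrophic lagoon may hold unlabelled stores. EA-IRMS gives only bulk nitrogen, so send hot-water extracts for nitrate isotope analysis by the denitrifier method.

Split plants into old leaves, new leaves, rhizomes and roots, scrape off epiphytes, freeze-dry, weigh and grind, handling controls first. Excess ¹⁵N is each part's micromoles of nitrogen times its atom fraction excess over unexposed plants. Divide the gain since day 0 by the starting leaf nitrate's atom fraction excess. For example, 2 µmol from a pool at 0.25 represents 8 µmol.

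Label assimilated during loading also moves, so treat that result as an upper estimate. Run a small pilot first, and shorten the pulse if most leaf label is already organic.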